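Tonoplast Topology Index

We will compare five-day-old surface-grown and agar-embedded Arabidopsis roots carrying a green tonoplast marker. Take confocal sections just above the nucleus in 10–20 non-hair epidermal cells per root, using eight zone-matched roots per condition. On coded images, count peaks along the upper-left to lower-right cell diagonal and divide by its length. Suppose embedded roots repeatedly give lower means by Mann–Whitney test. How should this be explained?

The lower index most likely means that embedded roots have a simpler vacuolar arrangement in these cells, with larger uninterrupted lumens and fewer folds or small profiles in the plane examined.

Each peak marks a place where the diagonal crosses labelled tonoplast. A highly folded or subdivided vacuole gives many crossings per micrometre, while an expanded one gives few. Dividing by the diagonal's length makes the index a measure of how closely those membranes are spaced.

The index also falls as cells mature and elongate, so sampling older cells in embedded roots could produce the same result. That would require a consistent difference in developmental position between the groups, which zone matching guards against. Using only non-hair cells and a fixed plane just above the nucleus further keeps the comparison like for like, and coding the images with a predetermined diagonal leaves little room to choose favourable lines. With each root contributing one mean, the Mann–Whitney test compares eight roots with eight, and a repeated difference is unlikely to be chance.

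Embedding changes mechanical contact, water availability and aeration together, so the explanation belongs to the growth condition as a whole. The finding should be reported as reduced tonoplast complexity in the non-hair epidermis of agar-embedded roots compared with surface-grown roots.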